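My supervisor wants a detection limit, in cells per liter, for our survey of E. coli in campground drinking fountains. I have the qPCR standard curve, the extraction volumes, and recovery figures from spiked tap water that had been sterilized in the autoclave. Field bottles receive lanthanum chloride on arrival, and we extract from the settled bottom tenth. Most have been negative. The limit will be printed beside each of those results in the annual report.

A quick calculation from these figures could claim severalfold better sensitivity than we have. Recovery after autoclaving tells me little about field bottles, where lanthanum alone may leave the bottom tenth no richer than the rest. Our negatives cannot carry that limit.

I need to repair the concentration step first. Each fresh liter will get 1.68 g of sodium bicarbonate (20 mM), and only then 0.2 mM LaCl₃, with 20 minutes of mixing and 60 of settling. Bicarbonate probably supplies missing alkalinity, though the mechanism is unconfirmed. Simply setting the pH somewhere from 7 to 9 does not work.

Using untreated fountain water spiked at 10⁶ CFU per liter, I will compare replicates with 0, 10 and 20 mM bicarbonate, looking for more than 60% of the target in the floc phase. Then I will run a dilution series through the entire procedure to find the lowest level detected reliably, since capture at low counts is poorly established. That limit will apply only to new samples, so the fountains need another visit.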